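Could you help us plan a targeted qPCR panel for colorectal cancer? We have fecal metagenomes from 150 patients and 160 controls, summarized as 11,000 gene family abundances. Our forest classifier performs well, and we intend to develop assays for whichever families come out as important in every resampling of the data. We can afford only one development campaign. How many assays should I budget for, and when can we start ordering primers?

Your requirement that targets recur in every resampling makes the budget depend on ranking stability. SHAP can leave few or no unanimous targets where averaged Gini importance leaves a usable set, with little difference in accuracy. Settle the list before ordering.

1. Create ten train/test partitions. For each, average `feature_importances_` over 20 forests, varying the seed and the validation holdout within the training data.
2. Retain families ahead of the knee, where the descending importance curve falls farthest beneath the line connecting its endpoints. Do not impose your plate capacity as the cutoff.
3. Retrain on those families for at most five rounds. Save each round's median AUC and the families chosen in ten, at least eight, and any partitions.
4. If the top-scoring round offers only a handful, revisit its predecessors. When cancer samples are easy to distinguish, pruning can remove useful targets without lowering AUC.
5. Repeat with SHAP on the same partitions and compare recurrence, because Gini's advantage has not held in every lab.

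Budget for the candidates that then hold up in an independent cohort, as choosing a round by test AUC makes that score optimistic.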